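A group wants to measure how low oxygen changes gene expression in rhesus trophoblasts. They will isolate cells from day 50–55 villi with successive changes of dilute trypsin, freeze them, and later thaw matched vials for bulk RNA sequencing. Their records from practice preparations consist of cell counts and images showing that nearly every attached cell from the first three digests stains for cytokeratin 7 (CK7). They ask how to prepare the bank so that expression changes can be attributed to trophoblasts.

Bank digests 4–8, and qualify them by CK7 and vimentin together. The reason follows from how the RNA sample arises.

Each digest samples whatever the tissue releases during that interval. If round i supplies n(i) attached cells, of which a fraction p(i) have the desired phenotype, then pool purity is Σ n(i)p(i) / Σ n(i).

Stopping at three assumes that both quantities start high and decline. In these villi, both can start low. The early pool may be less than half CK7-positive, vimentin-negative cells, while the much larger late pool can exceed nine-tenths, with little stroma after separation and plating.

A CK7 count measures p + d, where d is the fraction also expressing vimentin. These unidentified cells are the main early impurity, so the sum looks excellent even when p is poor. Subtracting them gives:

Purity (%) = 100 × (CK7-positive cells − double-positive cells) / total nuclei.

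Bulk sequencing adds up RNA from all cells present. An oxygen response in the early pool could therefore belong largely to the unidentified population. Prepare the bank accordingly.

1. At 37 °C, digest washed, minced villi without agitation for 10 minutes in 0.1% trypsin, then 10 minutes in 0.2%. Follow with 30 agitated minutes in 0.2%. Exclude these harvests.
2. Perform five further rounds like the third, bringing each supernatant to 10% serum after the tissue settles.
3. Pellet, pool, and strain through gauze and nylon mesh. Centrifuge over 30%/65% Percoll for 20 minutes and wash the interface cells.
4. Freeze in 10% DMSO, reserving some cells to plate on collagen.
5. After 24 hours, stain early and late samples for both markers and nuclei. Count 100–200 cells per field and require 90% purity.

Support comes from a single laboratory, and the ideal boundary is unknown. Before committing the bank, test individual rounds for purity, yield, attachment and survival after thawing.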